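If two things need the same limited resource, feeding in more of one leaves the other short. Think of a rapid test strip that uses one antibody both to label its target and to catch it. Load more of the gold-labelled form and the line can get paler, probably because it reaches the target first and leaves nothing to grab.

Or think of making a guanidine from a thiourea and a secondary amine. You add tetramethylpiperidine as a base, but it's a secondary amine too, and it steals the reactive intermediate. Your yield goes into side products. Each time, the supposed helper is also a rival.

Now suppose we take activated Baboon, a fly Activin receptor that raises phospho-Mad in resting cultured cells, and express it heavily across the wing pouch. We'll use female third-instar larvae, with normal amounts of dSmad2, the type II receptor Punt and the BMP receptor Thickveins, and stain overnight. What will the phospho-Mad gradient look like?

Ask what the new arrival has to share. Baboon is our gold label, or our base. Thickveins is the capture antibody, or the intended amine, and both receptors need Punt. So we should suspect that the existing signal will shrink. Could Baboon make up the difference? You can't deduce that, so I'll tell you: in this tissue, dSmad2, its preferred substrate, blocks it from phosphorylating Mad. The gradient disappears, and you might wrongly decide that Baboon's normal job is to oppose BMP.

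An overexpressed, activated receptor can inhibit the pathway next door, probably by sequestering their common partner. Make two predictions, then, one for its direct output and one for the endogenous signal. We can't swap out our rival as the chemist can, so test titration by co-expressing Punt, with a Punt-only control. Expect staining throughout the domain only with the pair, and report it as consistent with titration, since Punt might also make Baboon more active.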